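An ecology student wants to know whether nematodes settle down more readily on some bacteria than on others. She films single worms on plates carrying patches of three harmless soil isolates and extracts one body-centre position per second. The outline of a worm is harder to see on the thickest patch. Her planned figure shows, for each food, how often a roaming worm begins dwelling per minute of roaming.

**1. Why could a standard Gaussian hidden Markov model rank the foods wrongly?**

Poor outlines produce occasional centroid jumps. Gaussian tails fall so steeply that one jump can force a dwelling worm into the roaming state, and its return is then counted as settling. The thick patch could collect many such false events and look the most attractive. Log-transforming the measurements does not reliably prevent this, because outliers remain and their influence is still unlimited.

**2. How should she identify the settling events?**

The essential change is to use Student's t emissions, backed by a pooled covariance and a fixed cost for switching, so that only sustained evidence changes the label.

She first marks r = 1 when adjacent velocities have a negative dot product. This replaces turning angle, which mainly captures reversals and is unreliable in slow worms. She calculates speed and acceleration, the latter being |v₂+v₁|/Δt at reversals and |v₂−v₁|/Δt otherwise. Acceleration helps because it correlates with speed chiefly during dwelling. Applying asinh(value/noise), calibrated on an immobilized worm, gives the feature vector x.

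A state with mean μ, covariance C and reversal probability p has likelihood proportional to

pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/5)^(−7/2),

with S = 3C/5 and q = (x−μ)ᵀS⁻¹(x−μ).

She initializes two states by perturbing the speed of a one-state fit. She then cycles through forward-backward and posterior-weighted updates of p, μ and the common C, holding the switching probability at Δt/τ with τ = 86,400 s. Once converged, she runs one unrestricted pass for covariances and transitions. For each food, she divides roaming-to-dwelling changes by minutes spent roaming there.

**3. What should she check before trusting the ranking?**

Refitting after scrambling frame order should leave one dominant state. The ranking should hold across values of τ, which she must report because absolute rates depend on it. She should also examine individual worms' fits and speeds on each patch, since food can alter roaming speed itself and mimic settling.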